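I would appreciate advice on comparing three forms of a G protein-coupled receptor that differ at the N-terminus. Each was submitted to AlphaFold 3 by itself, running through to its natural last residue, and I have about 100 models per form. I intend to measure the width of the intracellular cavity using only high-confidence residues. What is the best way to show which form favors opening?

Start by shortening the inputs. AlphaFold 3 may lodge the receptor's disordered C-terminus in that cavity, propping it open although you supplied no partner. Measuring only confident residues won't help, because those are the residues being displaced.

Cut all three sequences at the same position just beyond helix 8 and repeat the predictions. Plot the distribution of Cα distances between positions 3.50 and 6.36 for each form, before and after cutting. Opening that disappears points to the tail. Differences among the shortened forms are the ones to take forward for experimental testing.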